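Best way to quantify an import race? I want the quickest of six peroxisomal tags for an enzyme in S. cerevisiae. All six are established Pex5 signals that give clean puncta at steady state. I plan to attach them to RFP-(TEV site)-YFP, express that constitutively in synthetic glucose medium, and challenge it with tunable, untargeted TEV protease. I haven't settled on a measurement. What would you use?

Best answer: People will ask whether your tags work at all, but the clean puncta cover that. I'd look at whether winning the race actually takes a molecule out of it. If a pore passes folded proteins with things stuck to them, the pursuing enzyme can slip through too, and winners get converted into the same product as losers.

That is probably what TEV protease does at the peroxisome. Measure percent cleavage on a western and you'll underestimate import, with tags as much as tenfold apart liable to tie.

Fortunately, the two kinds of cut leave RFP in different places. A cut before import abandons it in the cytosol, and a later one leaves it enclosed. So use a confocal, sweep protease across about two orders of magnitude plus zero, and compare all six at one setting where you can measure both red haze and red dots.

Segment the dots on YFP. After background subtraction, divide mean RFP in the dots by mean RFP in the cytosol to get B. The fraction imported first is about Bv/(Bv + 1 − v), with v the peroxisomal fraction of cell volume, roughly 0.0085. A B of 4 thus means about 3%, and 50 means about 30%. These are rough figures for such tiny organelles, so use them to rank, and take the highest.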